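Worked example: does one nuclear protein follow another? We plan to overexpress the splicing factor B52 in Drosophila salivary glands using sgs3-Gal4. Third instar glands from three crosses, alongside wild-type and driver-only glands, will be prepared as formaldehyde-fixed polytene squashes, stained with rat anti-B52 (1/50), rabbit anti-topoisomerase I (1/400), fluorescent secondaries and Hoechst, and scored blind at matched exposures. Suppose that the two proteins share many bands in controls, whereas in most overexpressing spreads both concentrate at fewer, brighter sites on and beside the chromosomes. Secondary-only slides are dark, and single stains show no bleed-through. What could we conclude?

Polytene chromosomes contain roughly a thousand aligned DNA copies, so proteins concentrated at particular loci appear as bands. Formaldehyde crosslinks these proteins to nearby molecules before squashing spreads the chromosomes. If one protein helps determine where another sits, changing the distribution of the first should move the second with it. If they merely share sites independently, the second should tend to keep its usual pattern.

Squashing is rough treatment, so it is reasonable to ask whether it displaced topoisomerase I, especially as some signal lies beside the chromosomes. To explain this result, though, handling would have to gather the protein at the very sites that hold B52, and do so only in overexpressing glands. The wild-type and driver-only glands go through the same procedure and retain their many bands. Fixation also precedes spreading, and mechanical damage would tend to smear or remove signal, with little reason to build bright, shared foci across three crosses. Preparation therefore does not account for the difference.

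The remaining controls support the same reading. Driver-only glands show that Gal4 itself is not responsible, dark secondary-only slides show that the signal requires the primary antibodies, and single stains exclude bright B52 fluorescence leaking into the other channel. Blind scoring at matched exposures makes the comparison of site number and brightness fair.

We could conclude that overexpressing B52 redistributes topoisomerase I to the sites where B52 accumulates. In this sense, topoisomerase I does follow B52. This goes beyond colocalization, because manipulating one protein has changed the location of the other, and it supports a role for B52 in recruiting or retaining topoisomerase I, whether through direct contact or through RNA or other partners.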